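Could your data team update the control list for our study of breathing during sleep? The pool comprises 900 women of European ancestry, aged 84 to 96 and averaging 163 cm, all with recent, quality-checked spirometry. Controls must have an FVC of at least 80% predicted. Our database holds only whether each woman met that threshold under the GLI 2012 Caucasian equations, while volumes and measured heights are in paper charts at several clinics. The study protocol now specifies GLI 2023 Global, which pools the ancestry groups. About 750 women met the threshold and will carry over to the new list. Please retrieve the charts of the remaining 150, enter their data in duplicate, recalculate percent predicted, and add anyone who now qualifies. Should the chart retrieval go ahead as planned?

Retrieving only the 150 charts works if the new equations cannot raise anyone's predicted FVC. Each woman's measured volume is fixed, so a lower prediction can only help her qualify, whereas a higher one can remove her. Recent, quality-checked spirometry and duplicate entry make measurement and transcription small concerns beside that assumption.

Pooling ancestry groups generally lowers predicted volumes for people of European ancestry, which is the reason to expect that your 750 would remain eligible. But GLI Global was refitted, with its own dependence on age and height, so the change is not a uniform discount. Your women are at the extreme end of the age range, where reference data are sparse and come largely from people of European ancestry. Pooling has less scope to lower predictions there, while a slightly flatter fitted decline with age could raise them. The curves could well cross in this group, and I cannot establish their order from the population average.

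What would that do to your list? Suppose, purely for illustration, that a woman's predicted FVC rose from 2.20 to 2.30 liters. With a measured FVC of 1.80 liters, she would fall from 82% to 78%, yet you would carry her over unchecked. Wherever predictions rise, nobody who previously failed can newly pass. We could spend weeks retrieving charts that add almost no one, while leaving ineligible women among your controls. Your pass-or-fail records cannot identify who is near the threshold.

I am unsure of the size of any reversal, but checking requires no charts. Hold the retrieval while we calculate both predictions across ages 84 to 96 and a generous range of heights around 163 cm, documenting how we handle anyone beyond the equations' limit of 95 years. Where the new prediction is lower, we need only the previous failures. Where it is higher, we need the previous passes, and where the answer depends on an unknown height, we need both. Be prepared for the work to include many of the 750.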